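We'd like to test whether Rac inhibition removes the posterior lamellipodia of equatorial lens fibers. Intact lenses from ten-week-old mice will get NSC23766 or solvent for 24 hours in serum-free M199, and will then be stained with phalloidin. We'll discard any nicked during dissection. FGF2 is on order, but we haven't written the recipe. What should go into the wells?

Dissection damage would be most people's first concern, but you're already excluding injured lenses. Think instead about a supplement that acts on the same process as your drug. Too much of it does the drug's work beforehand, while too little creates abnormalities for the drug to correct.

FGF2 restrains these Rac-dependent protrusions. At 5–25 ng/mL, controls lose normal lamellipodia, and Rac could seem dispensable. With none, extra protrusions appear, and you could be studying a culture artifact.

Give every well 1 ng/mL FGF2 in M199 with 0.1% BSA, glutamine and antibiotics. Maintenance takes about a hundredth of the explant differentiation dose. Start NSC23766 at 100 µM, as fibers look abnormal at 200 µM. The supporting evidence is thin, and even this much FGF2 may reduce lamellipodia, so compare solvent controls with freshly fixed lenses. If they differ, test 0, 0.5, 1 and 5 ng/mL and keep whichever matches best.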